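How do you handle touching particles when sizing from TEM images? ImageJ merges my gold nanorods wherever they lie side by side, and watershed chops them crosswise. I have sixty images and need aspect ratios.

I would exclude the merged rods and measure only the separate ones. Sixty images will probably supply the 300 or so you need, and standard watershed is poorly suited to elongated objects.

Turn watershed off, threshold with minimal smoothing, and run Analyze Particles with shape descriptors and Feret's diameter, excluding edges. Use Feret divided by MinFeret for aspect ratio. Reject clusters by solidity below about 0.9 and width approaching twice that of a single rod. Avoid filtering on aspect ratio itself, which biases your result. Check the outlines on five images, then batch it as a macro.

Rods sort by shape as they pack, so hand-measure about 50 clustered ones for comparison. If they differ, or most rods touch, draw thin background-colored lines between them or try Cellpose.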